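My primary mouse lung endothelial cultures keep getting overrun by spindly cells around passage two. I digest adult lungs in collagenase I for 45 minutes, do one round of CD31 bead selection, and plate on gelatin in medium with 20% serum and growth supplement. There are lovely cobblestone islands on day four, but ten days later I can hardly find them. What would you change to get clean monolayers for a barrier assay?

The spindly cells are most likely fibroblasts or other mesenchymal cells carried through the first selection. I would add a second sort with ICAM-2 (CD102) beads around days five to seven, while the islands still dominate. Even a few contaminants will take over in 20% serum.

Tighten the first sort too, because fibroblasts ride along in clumps. Triturate the digest about 12 times through a blunt cannula, filter at 70 and then 40 microns, and bind for 15 to 20 minutes in the cold. Wash on the magnet at least five times, resuspending fully each time.

Slow endothelial growth probably contributes. Pool two or three adults per T25, include heparin at 100 micrograms per mL with fresh growth supplement, and split no harder than 1:2. After the second sort, try an endothelial medium with 5 to 10% serum. If age doesn't matter to your question, pups around a week old give much more vigorous cultures.

Less likely, the endothelium itself is turning mesenchymal. To check, stain a spare well for VE-cadherin, ERG and smooth muscle actin when spindly cells first appear. ERG-negative cells surrounding intact islands suggest overgrowth, whereas elongated ERG-positive cells losing junctions and gaining actin suggest transition. For the latter, try 5 to 10 micromolar SB431542 during expansion, withdrawing it a couple of days before the assay because it can alter the barrier.

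Use cells at passage two or three, aiming for at least 95% purity. Seed about 100,000 per square centimeter on fibronectin-coated 0.4 micron inserts and allow three to five days for resistance to plateau. Include a blank insert, confirm continuous VE-cadherin junctions, and use thrombin at 1 U/mL as a positive control in low serum.

If two bead rounds still fail, flow sort CD31-positive, CD45-negative cells or buy primary cells.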